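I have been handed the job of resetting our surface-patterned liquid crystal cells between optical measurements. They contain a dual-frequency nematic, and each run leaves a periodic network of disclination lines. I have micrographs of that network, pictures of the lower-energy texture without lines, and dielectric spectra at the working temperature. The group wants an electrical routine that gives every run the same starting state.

My instinct is to apply a low frequency and stand the director upright. But the network sits behind an energy barrier, and turning the bulk need not erase its structure. It could partly return at zero field, even after a stronger drive.

I need to destabilize the lines first. Driving near the crossover produces strong director fluctuations that do this, although their cause is unsettled. I will read the crossover from the spectra and sweep down through it at constant, moderate amplitude, leaving room for thermal drift. For a crossover near 1.7 kHz, that means 5 kHz to 1 kHz at 8 Vrms.

I will allow tens of seconds and slow down if lines survive. Then I will hold below crossover until the cell is mostly vertical and free of lines, and switch off.

The evidence for this is only qualitative, so I should check several cycles after relaxation, including without polarizers. A few domain boundaries are acceptable, but any patch of periodic grid means the reset failed.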